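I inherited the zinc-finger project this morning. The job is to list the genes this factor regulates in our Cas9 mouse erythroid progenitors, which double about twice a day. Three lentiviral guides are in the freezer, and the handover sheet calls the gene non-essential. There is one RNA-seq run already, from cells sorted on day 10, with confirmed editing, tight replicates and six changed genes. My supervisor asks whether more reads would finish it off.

Repeat it with a day-4 harvest before buying more reads. That is what I'll propose, and I would say day 2 if the gene were essential. A broad response could have come on days 3–5 and gone by day 7. Extra depth cannot recover that, so I'm marking the six genes as inconclusive.

Why might sorted cells go quiet? Carrying a guide doesn't make a cell null, and functional cells could take over even with that non-essential label. Alternatively, the nulls could adjust. I'll need frameshift and protein measurements throughout: fading with falling frameshifts would suggest selection, while fading with sustained protein loss would suggest compensation.

Not every lab sees this, so I should test it by bracketing day 4 with days 2, 3, 5 and 7. I'll follow marker frequency against a Cas9-free culture too.

I want all three guides, eight small sorted replicates, and both non-targeting and safe-locus controls on each date. I'll use the earliest signature that the guides share, then see whether a second experiment reproduces it.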